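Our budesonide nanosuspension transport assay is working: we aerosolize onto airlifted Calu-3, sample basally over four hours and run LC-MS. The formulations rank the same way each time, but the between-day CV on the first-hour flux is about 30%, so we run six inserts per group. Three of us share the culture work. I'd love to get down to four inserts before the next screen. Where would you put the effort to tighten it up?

I'd put the effort into delivered dose and the state of the apical surface, but first split your existing variance into within-day and between-day components. Extra inserts only average down the within-day part. Since your rankings hold, much of that 30% may be a shared daily shift, and you may already be able to use four.

Run a reference formulation every day, express results relative to it, and resample your old data at four inserts per group. As a guide, with a within-day CV of 15%, four inserts give about 80% power for a 1.4-fold difference, versus 1.3-fold with six.

Then work through these in order:

1. Normalize to each insert's recovered dose. At four hours, collect an apical wash and extract the cells and membrane in methanol, then add both to the cumulative basal amount. Keep the actual dose consistent too, because dissolution-limited flux won't scale with it. Resuspend the stock identically, fix the fill volume and track nebulization time.

2. Standardize the apical surface, since liquid and mucus govern early dissolution. Have everyone wash with warm buffer 24 hours before dosing and remove residual liquid the same way. This is where I'd expect three people to differ most, so watch each other do it once.

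3. Narrow the culture window. Use one bank, one serum lot, about ten passages, a fixed seeding density and the same day after airlift, with a preset TEER cutoff. Spread each person's inserts across all groups.

4. Tighten the first hour. Use prewarmed buffer, a 37 °C plate holder and constant gentle shaking. Record actual sampling times and fit a slope through 15, 30, 45 and 60 minutes, correcting for withdrawn volume.

If pooled LC-MS quality controls vary by more than about 10%, fix that too, ideally with deuterated budesonide added at collection.

Before the screen, run the reference and your two closest formulations on three days. If four inserts separate them, go ahead. Otherwise, screen at four and confirm close calls at six.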